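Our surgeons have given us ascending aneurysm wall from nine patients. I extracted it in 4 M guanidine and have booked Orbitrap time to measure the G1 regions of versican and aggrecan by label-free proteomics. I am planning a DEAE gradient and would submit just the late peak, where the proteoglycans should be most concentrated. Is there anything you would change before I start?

Yes, submit the unfractionated extracts as your main samples. Both G1 regions are likely to be weaker in the late peak. Aneurysms contain abundant cleaved G1 without glycosaminoglycans, which leaves the column early. Proteoglycans collectively gain only about threefold, and G1 loses more through separation than it gains through cleanup.

Dialyse into 150 mM NaCl at pH 7.5 and set aside those aliquots first. Pilot the gradient on a few patients, collecting flow-through, an early pool near 250–600 mM and a late pool near 650–900 mM. Place the cuts using absorbance at 280 nm and dimethylmethylene blue.

After identical deglycosylation and trypsin digestion, run equal loads and calculate late/extract ratios for G1 and G3 separately. G3 may climb as G1 declines, leaving the protein total deceptively steady. A blot showing versikine early and biglycan late would confirm that the column worked.

Use the late pool if you also want the chain-bearing forms. The pattern rests on few patients, so let your pilot tell you its size.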